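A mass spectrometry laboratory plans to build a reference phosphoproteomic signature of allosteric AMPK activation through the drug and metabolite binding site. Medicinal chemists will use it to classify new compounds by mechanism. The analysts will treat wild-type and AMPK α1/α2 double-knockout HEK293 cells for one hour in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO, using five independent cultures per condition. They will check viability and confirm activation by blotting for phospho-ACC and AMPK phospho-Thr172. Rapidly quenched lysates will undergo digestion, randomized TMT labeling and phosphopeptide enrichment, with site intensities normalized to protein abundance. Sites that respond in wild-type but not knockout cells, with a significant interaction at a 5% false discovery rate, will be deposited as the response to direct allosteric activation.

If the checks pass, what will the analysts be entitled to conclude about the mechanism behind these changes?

A knockout comparison tells us whether a response needs the missing protein. Here, a site that responds only in wild-type cells probably needs AMPK, either as its kinase or somewhere upstream. The proposed label makes a further claim about how AMPK was switched on, so we must ask whether another route could pass the same tests.

Several ordinary worries are well covered. Matched DMSO accounts for the solvent and the shared serum withdrawal, rapid quenching limits stress during harvest, and randomized labeling guards against channel bias. Normalization separates phosphorylation from protein abundance. Off-target effects that bypass AMPK should appear in both genotypes and largely drop out of the interaction.

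Now consider an off-target effect that passes through AMPK. Anything that mildly impairs ATP production raises AMP and ADP, which activate the kinase through its γ subunit. That response also vanishes in the knockout. MK-8722 does bind the drug and metabolite site, but it activates the purified enzyme at nanomolar concentrations. At 10 µM, with no serum albumin to bind a lipophilic compound, exposure could be high enough to disturb mitochondria as well. We cannot tell from the design whether this happens, but it is a credible risk.

Would the checks catch it? Cells can remain viable through an hour of energy stress, and phospho-ACC rises by either route. Thr172 phosphorylation can also rise by either route, because both nucleotide binding and drug binding protect it from phosphatases. Every check could therefore pass with a mixed mechanism. Chemists using that signature might then classify a mitochondrial inhibitor as a direct activator, especially since the two routes share many substrates anyway.

The analysts can conclude with good confidence that these are AMPK-dependent responses to 10 µM MK-8722 under these conditions, and they should deposit them under that description. Before attributing them to direct allosteric activation alone, they should measure AMP, ADP and ATP in identically treated cultures and, if the ratios shift, rebuild the signature at a lower dose that raises phospho-ACC while leaving those ratios unchanged.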